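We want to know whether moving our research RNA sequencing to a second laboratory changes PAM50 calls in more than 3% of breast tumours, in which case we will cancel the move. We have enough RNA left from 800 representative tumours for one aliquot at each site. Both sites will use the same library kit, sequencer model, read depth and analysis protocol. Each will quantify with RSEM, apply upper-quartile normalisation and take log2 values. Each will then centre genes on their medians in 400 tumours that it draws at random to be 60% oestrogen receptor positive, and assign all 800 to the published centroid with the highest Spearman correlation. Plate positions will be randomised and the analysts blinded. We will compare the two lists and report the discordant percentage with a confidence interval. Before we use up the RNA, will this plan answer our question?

With 800 tumours, a discordance near 3% will have a 95% interval of about 1.2 percentage points either way, which is adequate unless the truth lies close to your limit. Matching the kit, instrument and depth removes avoidable technical differences, and randomised plates and blinding deal with position and judgement. Some calls would change on repeating a library even at one site, so your figure will include ordinary repeat noise, but that is at least part of remeasuring a tumour.

The centring step adds something else. Each site draws its own 400 tumours, so the two would subtract different medians even if their sequencing results were identical. Drawing a subset with 60% receptor positivity is a sensible way to match the population behind the centroids, and when you are describing one cohort, a few calls that depend on the draw hardly matter. Your decision, however, turns on just 24 changed calls.

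Could the draw supply a meaningful share of those? A median from 400 values has a standard error of about 0.06 standard deviations, and two overlapping draws from your 800 will differ by roughly that much for each gene. Across 50 genes, this shifts the centroid correlations by around 0.01. Clear basal-like tumours will not move, but luminal A and luminal B lie on a continuum, and the highest correlation wins however narrow its lead. Changing one or two calls in a hundred is plausible. A true discordance of 2.5% could then be reported above 3%, and you would cancel an acceptable move. Your confidence interval would simply surround the inflated figure.

I am sure this source of disagreement exists, although its size is only a rough estimate, and as written the plan cannot separate it from the move. Draw one set of 400 tumours and have both sites use that same list, each calculating medians from its own measurements. That costs no RNA, and with that change I would go ahead.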